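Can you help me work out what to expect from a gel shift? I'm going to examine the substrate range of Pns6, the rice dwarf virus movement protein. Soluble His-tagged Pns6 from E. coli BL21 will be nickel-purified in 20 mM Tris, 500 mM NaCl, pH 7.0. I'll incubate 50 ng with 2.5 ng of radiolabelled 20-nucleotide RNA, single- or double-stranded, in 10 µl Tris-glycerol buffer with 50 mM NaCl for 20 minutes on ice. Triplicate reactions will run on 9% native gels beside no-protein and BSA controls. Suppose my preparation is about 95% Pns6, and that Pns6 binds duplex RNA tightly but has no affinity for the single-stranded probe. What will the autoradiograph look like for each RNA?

The molar amounts set what you can see. Taking Pns6 as roughly 57 kDa, you have about 85 nM protein against 38 nM single-stranded RNA or 19 nM duplex. That is enough to shift much or most of the duplex, depending on the active fraction and how many proteins bind each RNA.

The main risk is E. coli Hfq, which can accompany His-tagged proteins on nickel and binds A- or U-rich single strands tightly. However, all your impurities total only 2.5 ng per reaction. Even if they were entirely Hfq, that would give roughly 4 nM hexamer, enough for about a tenth of the single-stranded probe. A realistic share would shift a few percent at most. Trace RNase is also possible, but substantial degradation is unlikely in 20 minutes on ice.

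Expect the duplex lanes to show a strong retarded band, possibly several or some signal near the well if Pns6 multimerises, with clearly depleted free probe. The single-stranded RNA should run essentially as free probe, as both RNAs will in the no-protein and BSA lanes. A long exposure might reveal a faint contaminant shift, but the preference for duplex should be obvious.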